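A yeast biologist would naturally assume specificity if disrupted lipid synthesis drove membrane-binding α-synuclein into spots while soluble fluorescent protein stayed diffuse. Yet the fluorescent protein also forms spots once given a membrane anchor, because these cells mishandle membrane-targeted proteins generally. An unaffected control says little unless it imposes the same load.

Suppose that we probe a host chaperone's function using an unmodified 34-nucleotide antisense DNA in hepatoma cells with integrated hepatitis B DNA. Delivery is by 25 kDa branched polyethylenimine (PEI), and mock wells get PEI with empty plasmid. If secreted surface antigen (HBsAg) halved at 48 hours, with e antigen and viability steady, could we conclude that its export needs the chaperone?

Like the soluble protein, the plasmid is a control in the wrong physical form, so the chaperone could be assigned a role that it doesn't have. Branched PEI with short non-targeting DNA produces this very pattern, cutting HBsAg by about 50-60%, possibly by disturbing particle assembly or release. Plasmid complexes, free PEI and naked oligonucleotide do not. Before drawing any conclusion:

1. Prepare an unmodified, single-stranded, non-targeting 34-mer at the same dose and PEI-to-DNA mass ratio.
2. Confirm that the antisense complex depletes the chaperone relative to this control.
3. Count only the further fall in HBsAg below this control as potentially specific.
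4. Repeat with another carrier, verifying uptake, and suspect the complex if the drop occurs only with PEI.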